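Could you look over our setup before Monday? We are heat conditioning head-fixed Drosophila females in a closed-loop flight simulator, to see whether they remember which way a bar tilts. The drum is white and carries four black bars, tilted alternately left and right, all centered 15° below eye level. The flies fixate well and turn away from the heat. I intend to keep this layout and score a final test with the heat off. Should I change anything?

Go ahead as planned. Low placement is a concern on black backgrounds, where patterns at or below eye level can yield almost no memory despite good heat avoidance, and should start 10–20° above the eye's equator. Your drum is white, so those angles do not apply. On white, fixation is best about 10–20° below eye level, and there is no established memory benefit from raising the patterns. Keep the bars where they are, balance which tilt is punished, and score the heat-off test as (safe time − punished time)/total time.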